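On a scrap of filter paper, an enzyme that cuts and rejoins sugar chains can look far less active than it does with dissolved substrates. It probably sticks to the fibres and reaches few chains. Adding a few percent of albumin, a protein used to cover surfaces, greatly improves its performance.

A fluorescent sensor mounted in charged protein threads has a related difficulty. Emptied and refolded in low salt, it fails to light up for its target, probably because its vacant pocket clings to the thread. In each case, an overlooked surface appears to take molecules out of circulation. Soil scientists have such surfaces too.

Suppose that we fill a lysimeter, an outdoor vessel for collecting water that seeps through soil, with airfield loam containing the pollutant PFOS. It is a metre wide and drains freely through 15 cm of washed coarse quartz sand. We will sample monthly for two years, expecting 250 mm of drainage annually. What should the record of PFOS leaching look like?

Every molecule must pass through a porous layer chosen purely for plumbing, with ample opportunity to be detained. The sand stands where the paper and threads stood, and PFOS is the molecule going missing. Expect low readings, perhaps climbing late, which could wrongly suggest that groundwater is at little risk.

What the analogy cannot tell us is where PFOS sticks. Being soap-like, it settles at the boundaries between water and air in the drained pores, so coating the grains would miss the point. Each centimetre of sand delays its arrival by roughly 65 mm of drainage. The figure is uncertain severalfold, but here it amounts to nearly four years.

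Resting the soil on fine stainless mesh should help, although that design is untested. Any essential bed should cost less than a tenth of total drainage, here 50 mm. Test the assembly with PFOS and a freely moving tracer at a trickle, since flooding removes the very interfaces responsible. Finally, extract the bed with its pore water and count what it kept.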